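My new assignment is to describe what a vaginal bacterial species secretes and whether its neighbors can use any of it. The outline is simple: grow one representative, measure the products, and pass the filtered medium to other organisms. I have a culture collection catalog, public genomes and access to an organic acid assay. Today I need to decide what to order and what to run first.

The customary move is to order the type strain, but that designation anchors a name and says little about which pathways still work. Gardnerella vaginalis is my warning. Its type strain, ATCC 14018, has an early stop codon in the pyruvate formate-lyase gene and gives no detectable formate. UPII 315-A, like its relatives, exports formate that another vaginal anaerobe can take up. With the wrong donor, I could dismiss a real exchange.

So I will first write down my target products and their enzymes. I will compare those genes across the species, then read each candidate's copies from start to finish for disruptions. A species-level presence table will not do, since its entry might come from somebody else's isolate.

My first run will be small, with three anaerobic cultures and matched blanks sampled at around 48 hours. Turbidity alone should not reassure me. If formate is low, I can try 10 and 100 mM pyruvate while watching for growth inhibition. I will scale up only a verified producer, and use reputation merely to settle a tie.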